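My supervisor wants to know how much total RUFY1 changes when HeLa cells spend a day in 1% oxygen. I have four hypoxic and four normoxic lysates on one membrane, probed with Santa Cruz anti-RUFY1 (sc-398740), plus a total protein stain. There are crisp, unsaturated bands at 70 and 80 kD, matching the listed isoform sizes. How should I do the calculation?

Leave out the 70 kD band. Silencing RUFY1 in HeLa does not reduce it with this antibody, which marks it as a cross-reaction. Were it constant and as bright as the upper control band, summing would turn a doubling into 1.5-fold.

Measure the 80 kD band, subtract clean background, and divide by the lane's protein stain. Scale those ratios to their normoxic mean. Tell your supervisor this measures the long isoform and cannot establish the total. Validation is still slim, so verify it with an all-isoform siRNA lane.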